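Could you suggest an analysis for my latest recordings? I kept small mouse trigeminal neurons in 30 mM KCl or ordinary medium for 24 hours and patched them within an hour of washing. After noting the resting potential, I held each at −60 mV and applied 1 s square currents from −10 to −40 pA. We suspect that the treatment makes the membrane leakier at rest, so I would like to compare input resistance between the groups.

Your square steps suit this question, and the standard analysis will do.

Steps can mislead after prolonged depolarization when they are used to judge spiking. Their fast onset can evoke a spike ahead of sodium channel inactivation, masking a deficit that ramps would reveal. Your currents are all hyperpolarizing and your outcome involves no spikes, so that problem does not arise.

1. Apply the same recording quality criteria to both groups, paying attention to the seal, since a poor one mimics a leaky membrane.
2. For each sweep, subtract the baseline voltage from the mean over the final 100 ms of the step.
3. Plot that change against current and fit the linear range. A slope in mV per pA, multiplied by 1,000, gives megohms.
4. If the traces sag, report peak and steady-state values separately.
5. Compare groups with a confidence interval, accounting for cells that came from the same animal.

Report resting potential alongside. Lower input resistance in treated cells would support greater conductance near rest.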